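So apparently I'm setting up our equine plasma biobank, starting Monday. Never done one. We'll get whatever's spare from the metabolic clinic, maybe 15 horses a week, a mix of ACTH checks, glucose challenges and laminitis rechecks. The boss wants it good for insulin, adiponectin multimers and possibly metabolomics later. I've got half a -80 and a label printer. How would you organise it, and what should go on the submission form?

I'd bank EDTA plasma as your standard, use one processing routine, and record exactly where each draw fell relative to feeding or testing. Baseline and post-challenge samples look identical in the freezer, and you can rarely reconstruct that later. Before Monday, confirm that owner consent and ethical approval cover future research use.

Keep the form to one page. Ask for horse ID, age, breed, sex, weight, body condition, reason for visit, PPID and laminitis status, medication including sedation, diet and consent. For each tube, ask for date, draw time, tube type, and time of last feed or grazing. Add tick boxes for baseline, post-glucose (in-feed, syrup or IV), post-TRH and post-insulin, with dose and minutes elapsed, and an unknown option so nobody guesses. You then add spin and freeze times, haemolysis, lipaemia and clinical results.

Ask the clinic to chill blood immediately and split off your share at the first spin, ideally within an hour, at about 2,000 g for 10 minutes at 4°C. Freeze four 250 to 500 µL aliquots in screw-cap cryovials. Keep serum too if your insulin or adiponectin assay needs it, clearly marked. Flag promptly frozen baselines with known feeding status as your best material for multimers and metabolomics, and reserve one unthawed aliquot of each. Ask for the baseline from every glucose challenge, because in-feed glucose can raise high molecular weight adiponectin within two hours even when total looks stable, so post-test multimer values aren't comparable with resting ones. Delayed leftovers are usually still useful for insulin.

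Give each horse, draw and vial its own ID, printed as text and a barcode on cryogenic labels, and stick them on before freezing. Track box position, thaws and withdrawals in REDCap if you have it, or a backed-up spreadsheet if you're the only user.

At one or two draws per horse, you'll fill roughly 40 to 80 boxes of 81 vials a year, so measure your space and agree a retention limit now. Check that the freezer alarm reaches someone, and make an aliquoted plasma pool in the first month to use as a control in every future assay.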